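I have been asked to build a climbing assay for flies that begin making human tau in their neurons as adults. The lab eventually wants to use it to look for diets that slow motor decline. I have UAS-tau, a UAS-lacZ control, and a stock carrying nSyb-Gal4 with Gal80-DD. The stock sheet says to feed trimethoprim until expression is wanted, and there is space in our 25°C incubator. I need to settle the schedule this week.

The incubator is my biggest decision. At 25°C, trimethoprim-stabilized Gal80-DD restrains this driver only partly. Tau could harm developing neurons, and I would end up testing diets against damage the flies emerged with.

I will therefore keep both crosses at 18°C on 1 mM trimethoprim until eclosion, budgeting three weeks. That means mixing 0.29 g/L into food at 50°C. Fresh adults will go to drug-free food at 25°C.

For each genotype, five or more groups of 10–15 males will climb on day 1 and weekly thereafter. If tau flies lag immediately, I will suspect leak, however well they eclosed. A dark reporter would not settle the matter either. I will look for tau-associated axonal defects in larvae raised at both temperatures, with and without drug, and in new and aged adults. Staining on days 1 and 7 will check induction.

Support for this schedule comes from limited RNAi work, so tau needs its own pilot, and I will not claim zero early expression. Trimethoprim is also an antibiotic, which matters for diets acting through gut bacteria.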